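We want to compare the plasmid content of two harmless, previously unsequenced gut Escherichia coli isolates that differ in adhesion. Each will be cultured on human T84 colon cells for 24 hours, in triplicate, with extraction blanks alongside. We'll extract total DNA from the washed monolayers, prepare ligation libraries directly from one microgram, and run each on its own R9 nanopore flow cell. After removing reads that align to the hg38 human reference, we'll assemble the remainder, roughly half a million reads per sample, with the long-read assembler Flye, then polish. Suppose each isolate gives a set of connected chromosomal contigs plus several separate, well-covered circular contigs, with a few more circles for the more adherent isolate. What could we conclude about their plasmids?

A circular contig means that the assembler found a path whose end joins its beginning. A plasmid does that, but so does a tandem repeat, because each copy leads into another and the array collapses into a loop. These libraries come from washed human monolayers, so much of their DNA will be human. The hg38 reference represents satellite arrays and some other repeats incompletely, allowing reads from them to survive subtraction. Thousands of repeat copies collapsed together could then give small, well-covered circles, separate from the bacterial chromosome because they share no sequence with it. That matches the described result uncomfortably well.

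Would the controls expose this? Extraction blanks would catch reagent contaminants, which I can largely set aside, but they contain no T84 DNA. Human repeats would recur across triplicates and look reproducible. Different adhesion also changes the ratio of bacterial to human DNA, which could alter how many circles assemble without any difference in plasmids.

Human mitochondrial DNA is another abundant circle, but hg38 includes it, so the filter should remove nearly all of it. I am more concerned about real plasmids going missing. Ligation adapters need free DNA ends, and small plasmids often survive extraction as intact circles. They can therefore be badly underrepresented even when chromosomal coverage is excellent. The count could be wrong in either direction.

I would treat these circles only as candidates, and conclude neither that the more adherent isolate has more plasmids nor that plasmids explain its adhesion. Some may well be real, but I think the risk that others are human repeats is substantial. First, check the circles and their supporting reads for tandem repeats and matches to the complete T2T-CHM13 human assembly. Then establish plasmid content by sequencing each isolate grown without human cells, using a transposase-based library that opens intact circles. Circles recovered there that carry plasmid replication genes would give a sound basis for comparing the two isolates.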